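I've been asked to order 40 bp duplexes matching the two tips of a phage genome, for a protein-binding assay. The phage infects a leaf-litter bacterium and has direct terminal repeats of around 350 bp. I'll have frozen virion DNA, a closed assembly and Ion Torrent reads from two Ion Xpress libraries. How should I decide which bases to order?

I could look for agreement between read-edge peaks and coverage steps, but both infer the answer from the same indirect outcome. Anything else that produces that outcome will satisfy both.

Fly geneticists can be caught this way. Two methods of disabling a gene both leave flies immobile, yet inherited nulls walk normally, possibly because unrelated artifacts end in one symptom.

My indirect outcome is where library fragments stop. Poor recovery of terminal DNA would pull both signals inward, and I would order internal sequence. With Ion Xpress, even a crisp, repeatable peak can be about 75 bp short at just one end, for reasons unknown. A 40 bp duplex could miss the tip entirely.

So the peaks give me approximate ends and a likely minimum repeat. First I'll order outward-facing primers within the repeat, 150–250 bp from each peak, for run-off Sanger reads on virion DNA. In each trace I'll find the untemplated A where the signal halves, and count my 40 bases inward starting from the base before it.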